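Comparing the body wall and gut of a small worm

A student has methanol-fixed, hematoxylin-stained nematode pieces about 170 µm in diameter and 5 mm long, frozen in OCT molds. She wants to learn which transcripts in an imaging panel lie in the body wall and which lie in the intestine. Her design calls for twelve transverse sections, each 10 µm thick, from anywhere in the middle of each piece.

Slight tilt matters when a threadlike specimen must be cut along its length. Over 5 mm, one degree displaces an end by nearly 90 µm, about half this worm's diameter. A complete longitudinal series therefore justifies re-embedding on OCT that has been cut flat on the chuck.

These sections are transverse, so conventional mounting is appropriate. A tilt of θ lengthens the circular profile by a factor of 1/cos θ, which adds less than one percent even at five degrees. Body wall and intestine remain distinct, and the piece holds hundreds of sections. Re-embedding would add handling for little gain.

The student should locate the worm by its stain, trim the existing block, and mount it with the worm's long axis perpendicular to the cutting plane. Once the temperature has equilibrated, she should align the face, trim into the middle region, and inspect one section for a roughly round, intact profile. She can then collect her twelve sections, keeping their OCT from overlapping.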